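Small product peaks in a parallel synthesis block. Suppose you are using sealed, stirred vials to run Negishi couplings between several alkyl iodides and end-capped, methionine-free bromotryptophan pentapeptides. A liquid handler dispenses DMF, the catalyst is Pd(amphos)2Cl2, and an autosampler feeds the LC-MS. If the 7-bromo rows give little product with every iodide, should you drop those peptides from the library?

Keep the peptides and change the solvent. End-capped 7-bromo pentapeptides dissolve poorly in neat DMF and often give little product. Every vial in those rows shares that handicap, so trying more iodides leaves it in place. DMSO dissolves these peptides and supports their coupling, even though it coordinates metals.

Prepare fresh peptide stocks in anhydrous DMSO and degas them with argon for 30 minutes. Change the dispenser reservoir too. Hold activated, redried zinc (4.4 equivalents) and catalyst (10 mol%) under argon for 10 minutes, including any solid iodide. Dispense solvent, liquid iodide and peptide in that order, using 4.0 equivalents of iodide per vial. Purge for 5 minutes before sealing.

Set the software to report product, starting bromide and debrominated peptide as three separate values. Debromination persists after the peptide dissolves, so scoring bromide disappearance would flatter some vials.

Rerun the block with vigorous stirring at 40 °C for 24–48 hours, using neat DMSO for the 7-bromo rows and 3:2 DMF/DMSO for any 6-bromo rows that dissolve poorly in DMF.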